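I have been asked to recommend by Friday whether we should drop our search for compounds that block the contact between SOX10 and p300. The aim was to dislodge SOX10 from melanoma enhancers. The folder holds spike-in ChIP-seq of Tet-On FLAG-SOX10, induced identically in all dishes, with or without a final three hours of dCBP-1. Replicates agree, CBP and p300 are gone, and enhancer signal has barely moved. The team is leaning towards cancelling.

My first instinct is to write that SOX10 stays bound without p300, so we should cancel. But that assumes both sets of dishes contained equal SOX10, and nobody measured it. A few hours of CBP/p300 degradation can push a Tet-On transgene upwards. Half as much protein again would conceal a one-third fall in binding, which could be the very effect we want. Neither the spike-in nor further replicates would expose that.

The evidence for such rises is narrow, and the masking is an inference, so I need to test our line. I will request a quantitative nuclear FLAG blot with the original timing. If the bands match, the existing result stands for that three-hour window.

If they differ, I cannot just divide the tracks by band intensity, since binding may be cooperative or saturable. We will find the doxycycline dose that brings degrader-treated cells to the vehicle level, then redo the ChIP with abundance and depletion checked in the same harvest. I will assess p300-rich and p300-poor sites separately.

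My recommendation is to postpone cancellation until we have a comparison at equal protein.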